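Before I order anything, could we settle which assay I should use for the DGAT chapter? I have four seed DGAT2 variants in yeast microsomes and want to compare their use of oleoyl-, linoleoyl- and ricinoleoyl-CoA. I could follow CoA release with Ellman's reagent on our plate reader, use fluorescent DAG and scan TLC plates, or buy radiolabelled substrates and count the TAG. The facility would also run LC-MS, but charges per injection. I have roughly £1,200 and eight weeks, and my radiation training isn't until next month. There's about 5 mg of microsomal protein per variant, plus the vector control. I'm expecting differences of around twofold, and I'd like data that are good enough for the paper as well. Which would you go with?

I'd use fluorescent NBD-DAG with unlabelled acyl-CoAs and TLC. It measures TAG directly, should resolve twofold differences, is publishable and lets you start now. Ellman's reagent also detects thioesterase activity, which can swamp DGAT2, and radiolabel would cost you half your time and probably most of your budget.

First check that your scanner reads NBD (about 465 nm excitation and 535 nm emission), and get a quote for ricinoleoyl-CoA, the likeliest holdup.

Start with 20 to 50 µg protein in 100 µL at pH 7.5 and 30 °C, with 25 µM each of NBD-DAG and acyl-CoA and about 0.5 mg/mL fatty-acid-free BSA. Find the linear range for each donor over 5 to 30 minutes. Yeast thioesterases hydrolyse ricinoleoyl-CoA faster than oleoyl-CoA and BSA barely protects it, so it may run out early and look like a poor substrate. If its curve flattens early, use shorter times and less protein. Triplicates of three donors use under 0.5 mg per variant, leaving plenty for repeats. Develop in hexane/ether/acetic acid, starting at 50:50:1, and check that the more polar ricinoleoyl product clears the DAG. Put the vector control and a fluorescent dilution series on every plate, and scan after a fixed drying time.

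The main risk is that your enzymes dislike the tagged DAG, so test all four in week one. If they do, switch to natural DAG and LC-MS. Otherwise, reserve about £300 to confirm the key comparison that way. For the paper, report each variant's activity relative to oleoyl-CoA, ideally from three independent microsome preparations.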